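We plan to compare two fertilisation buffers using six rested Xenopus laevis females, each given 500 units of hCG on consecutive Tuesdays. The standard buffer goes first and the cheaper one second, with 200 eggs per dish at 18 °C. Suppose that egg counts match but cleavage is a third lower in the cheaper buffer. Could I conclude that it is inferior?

The treatment changes just as the source is being reused. Whenever those coincide, any change in the source gets credited to the treatment, and an undiminished quantity says little about whether the material still works.

Here the cheaper buffer meets only second clutches, so I could reject a perfectly good solution. Females re-induced after seven days lay about as many eggs as before, yet a sensible planning value for cleavage is two-thirds of the first week's. That decline is unexplained and less certain than the steady yield, but it could account for my whole difference.

So I couldn't conclude that. I'll split every clutch between both buffers, use the same sperm, and compare within females. On the second Tuesday I'll inseminate about 1.5 times as many eggs to keep embryo numbers up.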